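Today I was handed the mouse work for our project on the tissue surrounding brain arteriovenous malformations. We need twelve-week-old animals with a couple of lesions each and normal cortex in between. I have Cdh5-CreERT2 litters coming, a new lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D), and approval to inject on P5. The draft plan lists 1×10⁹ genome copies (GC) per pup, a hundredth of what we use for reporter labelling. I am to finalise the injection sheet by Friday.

A hundredth sounds cautious, but a hundredth of a dose designed for broad labelling tells me nothing about lesion number. Rare transduced cells are enough to start lesions, and newborn endothelium may be particularly susceptible. I should expect about one lesion per 1.6×10⁷ GC, so the draft would give me around 60 per brain, little undisturbed cortex and early deaths.

I want two, which means about 3×10⁷ GC, some thirtyfold less. I'll dilute serially to 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. Each anaesthetised pup gets 10 µL retro-orbitally, plus 100 µg subcutaneous tamoxifen in corn oil at the same sitting.

That conversion has little data behind it, and our titre could be off. I'll first try 1×10⁷, 3×10⁷ and 1×10⁸ GC, then check survival and whole-brain lesion maps at twelve weeks.

Roughly one brain in seven should be empty by chance. I'll breed extra pups to cover that and any deaths, since raising the dose would crowd the other brains.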